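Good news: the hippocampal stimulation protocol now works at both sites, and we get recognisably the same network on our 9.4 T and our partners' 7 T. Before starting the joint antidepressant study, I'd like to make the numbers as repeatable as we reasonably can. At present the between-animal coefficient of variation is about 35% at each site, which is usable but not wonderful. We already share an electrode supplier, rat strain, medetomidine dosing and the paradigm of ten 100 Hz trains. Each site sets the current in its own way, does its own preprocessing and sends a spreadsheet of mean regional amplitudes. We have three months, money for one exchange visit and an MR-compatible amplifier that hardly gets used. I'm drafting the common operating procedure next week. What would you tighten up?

I'd tighten how you set the current first, using that idle amplifier. Equal currents recruit different amounts of tissue, and 100 Hz trains can trigger afterdischarges in some rats but not others. Those rats can respond differently even to late trains, so your 35% may partly reflect two mixed states.

1. Add a recording electrode and set implant depth by evoked potentials. Run an input-output curve in each rat and use one rule, such as the current giving half the maximal population spike.
2. Record during scanning. Pilot that intensity for afterdischarges, lower it if you want to avoid them, and agree how to score them. Report counts per arm, since some antidepressants shift seizure threshold. If only one site can record, calibrate on the bench at the other.
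3. Fix the interval from stopping isoflurane to stimulating, say 40 minutes. Hold temperature at 37 ± 0.5 °C, match inspired oxygen, and log breathing and saturation.
4. Share raw data and run one containerised pipeline with atlas ROIs, keeping each train's amplitude and duration. Classify every session, blinded, by whether the first hippocampal response stays elevated, checking this indirect marker against your recordings. If both states occur, compare treatments on the late, stable trains, within state and across all rats. Try it on existing data this week to see how much variation comes from analysis or state.
5. Match voxel size and TR, with TE near tissue T2* at each field. Randomise within site and include site in the model.
6. Agree blinded exclusions for placement, motion and temporal SNR.

Spend the visit early, doing surgery and calibration together. Then scan about six rats per site twice, a week apart, before freezing the procedure. Reclassify each time, since rats can switch state. If rats differ but repeat well, add a pretreatment baseline scan.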